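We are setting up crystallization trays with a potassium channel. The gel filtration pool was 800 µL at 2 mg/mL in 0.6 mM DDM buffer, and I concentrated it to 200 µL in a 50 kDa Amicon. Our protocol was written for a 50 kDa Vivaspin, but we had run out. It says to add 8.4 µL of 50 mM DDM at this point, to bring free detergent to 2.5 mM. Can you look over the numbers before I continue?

Hold off on that addition, because you probably need less than half of it. The two concentrators share a cutoff but behave differently. The Vivaspin's polyethersulfone membrane lets dilute DDM through, as your protocol assumes, while the Amicon's regenerated cellulose lets it accumulate. Comparing the 70 kDa micelle with the cutoff would never reveal this.

First, pick a retention factor for the unit you actually used. With DDM near 0.5 mM and a fourfold concentration, cf is roughly 0.6 for your Amicon, compared with about zero for the Vivaspin. A much stronger starting buffer would need its own value.

Second, estimate free detergent from initial × [1 + cf × (n − 1)], where n is the fold concentration. You get 0.6 × [1 + 0.6 × 3], or about 1.7 mM. In 200 µL, that is 0.34 µmol.

Third, account for bound detergent. Your 1.6 mg of channel could carry up to roughly 3.2 mg of DDM, about 6 µmol. This would dominate the total, but your target refers to free DDM, so keep the two separate.

Fourth, work out the addition as (target × sample volume − free amount) / (stock − target). Here that is (0.50 − 0.34) / 47.5 mL, or about 3.4 µL.

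Fifth, treat this as provisional. The factors have had little replication, and protein at 8 mg/mL may increase retention. Run buffer alone through a fresh Amicon under the same conditions, and make sure the DDM in the retentate and filtrate adds up to the feed. Recalculate cf as (final − initial) / [(n − 1) × initial].

Last, measure a diluted aliquot of the channel by proton NMR with 1 mM DSS. Compare the one-proton signal at 5.34 ppm with DSS per proton, and correct for dilution. Remember that bound DDM contributes, so estimating the free portion also requires your channel's binding ratio.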